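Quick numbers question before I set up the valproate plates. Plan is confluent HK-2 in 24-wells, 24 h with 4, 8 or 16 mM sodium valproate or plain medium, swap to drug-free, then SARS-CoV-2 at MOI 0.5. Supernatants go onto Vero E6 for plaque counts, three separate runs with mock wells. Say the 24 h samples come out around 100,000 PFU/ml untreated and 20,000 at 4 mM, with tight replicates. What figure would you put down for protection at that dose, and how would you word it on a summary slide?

Going from 100,000 to 20,000 PFU/ml leaves a fifth of the infectious yield, so the question is whether anything besides the cells' response to pretreatment could produce that drop.

Valproate inhibits histone deacetylases at millimolar concentrations and can slow growth or injure cells, which might then lift during the medium swap. For cell loss alone to explain your result, though, you would need to lose roughly 80% of the productive cells. That is unlikely in a confluent monolayer after 24 hours at 4 mM, and it would be obvious in drug-treated mock wells. Toxicity is more credible at 8 and especially 16 mM, so read viability in those mocks at harvest.

Drug carried onto the Vero cells could also suppress plaques. However, the swap probably leaves only a few percent behind, and you will dilute the samples roughly a hundredfold or more for counting. That puts valproate at around a micromolar or less, far too little to matter.

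Leftover inoculum deserves a look too. With roughly 200,000 cells per well, you add about 100,000 PFU, which is comparable to your harvest. The usual removal and washing after adsorption, followed by a day of decay at 37 °C, should make that background small, and a post-wash sample will show its size. Equal carryover in both arms would shrink the apparent effect, so it would not create your fivefold difference.

I would put down 80%, calculated as 100 × (1 − 20,000/100,000), which is a fivefold or 0.7 log10 reduction. For the slide, I would write: "Pretreatment with 4 mM valproate for 24 h reduced infectious SARS-CoV-2 yield from HK-2 cells by 80% versus untreated cells (24 h post-infection, MOI 0.5, three independent experiments)." If you label it protection, define that as reduction in virus yield, so nobody reads it as the percentage of cells saved.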